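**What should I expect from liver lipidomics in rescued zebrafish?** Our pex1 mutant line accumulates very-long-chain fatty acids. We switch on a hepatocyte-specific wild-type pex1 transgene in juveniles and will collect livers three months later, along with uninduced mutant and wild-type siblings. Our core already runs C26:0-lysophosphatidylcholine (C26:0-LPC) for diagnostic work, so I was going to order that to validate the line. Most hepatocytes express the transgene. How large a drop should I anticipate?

**Best answer:** Plan for roughly no drop, even if the transgene works. After liver-directed correction in mice, C26:0-LPC can remain at untreated levels in the liver itself while total C26:0, histology and gene expression approach normal. That knowledge covers just one model and about four months, so treat it as a starting prediction for fish.

Sampling the rescued organ does not guarantee a responsive marker. This LPC is a small pool governed by phospholipid synthesis, acyl remodeling, lysophospholipases, biliary clearance and perhaps delivery from mutant tissues. Nobody yet knows which keeps it elevated. Total fatty acid analysis sums free and esterified chains, so it can improve greatly without any change in that pool.

Split each homogenate and order both assays, making total C26:0 your main readout. For each marker that distinguishes your controls, calculate (uninduced − induced)/(uninduced − wild type) with a confidence interval. I would expect a value approaching one for total C26:0 and near zero for LPC. Add histology and peroxisomal staining, and doubt the rescue if those and the total also stay abnormal.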